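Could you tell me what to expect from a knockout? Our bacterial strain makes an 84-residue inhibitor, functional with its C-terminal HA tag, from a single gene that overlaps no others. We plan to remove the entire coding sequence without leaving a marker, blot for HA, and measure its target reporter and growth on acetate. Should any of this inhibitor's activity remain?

Your blot follows a tag, and tagged molecules can be poor witnesses for untagged ones. In bacterial secretion assays, an enzyme label on the wrong end can prevent a protein's delivery, possibly by hiding a signal.

For that to mislead you, the mutant must still make something. An early stop can leave twenty or so residues that escape the blot and apparently inhibit fully, yet fail when tagged for testing. Such an allele has to be compared, untagged, with one that makes no peptide.

You are removing every codon, so yours already makes none. Expect the band and the protein's activity to disappear together, and read the growth result as that of a null.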